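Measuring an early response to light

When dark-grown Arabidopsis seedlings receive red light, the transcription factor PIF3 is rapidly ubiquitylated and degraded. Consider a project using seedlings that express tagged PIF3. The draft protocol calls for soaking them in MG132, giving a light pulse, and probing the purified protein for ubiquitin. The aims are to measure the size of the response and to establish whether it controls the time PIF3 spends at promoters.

The soak should be treated as an experimental variable. Although it protects conjugates from destruction, it can also prevent new ones from forming, probably by sequestering ubiquitin before stimulation. Inhibitors of p97, called CDC48 in plants, share this drawback. Increased promoter occupancy after either drug is therefore no proof of increased modification.

The evidence is narrow, resting on two UV-responsive human proteins in whole-cell extracts after an hour of pretreatment, without measurement of free ubiquitin. Experience elsewhere is inconsistent, and inhibitors often do help to preserve unstable proteins. The following procedure determines which effect dominates in seedlings.

1. Establish the untreated response. Harvest at closely spaced times during the first half hour of light. Extract under denaturing conditions and include a nuclease step to release chromatin-bound protein.
2. Test timing if an inhibitor proves necessary. Compare the advance soak with application at or just after the pulse. Late application has not been validated, and should be adopted only when it yields more signal than solvent alone.
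3. Keep dark controls for all treatments. Calculate R = ubiquitin signal / recovered PIF3 signal, and report R(sample) / R(dark, solvent).
4. Assess the ubiquitin supply. A decline in both free ubiquitin and the modification of another light-induced substrate supports general depletion.
5. Test function genetically. Complement a pif3 null line with wild-type or ubiquitylation-deficient PIF3, and compare promoter residence. Confirm that the variant retains its normal complexes and permits ubiquitylation of other substrates.
6. Apply the inhibitor to the variant line. Remaining effects indicate actions independent of PIF3 ubiquitylation. The null line alone is inadequate, because loss of PIF3 may also alter the modification of its partners.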